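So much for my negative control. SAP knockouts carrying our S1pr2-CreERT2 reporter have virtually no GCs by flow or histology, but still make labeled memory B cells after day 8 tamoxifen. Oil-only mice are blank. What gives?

You're probably labeling activated B cells that become memory without entering a GC. S1pr2 can come on in these cells, and SAP knockouts support initial B cell activation but not sustained T cell help. Short-lived, abortive GCs are the other candidate. Blank oil controls only exclude tamoxifen-independent recombination.

GC-independent labeling may not be substantial in every model, so check yours. Harvest knockouts and wild types 48 hours after tamoxifen and stain labeled cells for Bcl6, GL7, Fas and CD38. A small Bcl6-high population suggests abortive GCs, whereas only CD38+ Bcl6-low cells suggests labeling outside them. Include an antigen probe and unimmunized, tamoxifen-treated mice to catch background unrelated to your immunization.

Compare absolute counts, since the knockout signal may be tiny beside wild type. Later tamoxifen may not remove it, because activated cells can make memory throughout the response. B cell-specific Bcl6 deletion excludes GCs more strictly, but may also leave labeled memory. If the signal is substantial, restrict wild-type analysis to IgM-negative IgD-negative memory, sacrificing unswitched GC descendants, or add an H2B-mCherry division reporter (paired with ZsGreen) and treat extensively divided cells as predominantly GC-derived.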